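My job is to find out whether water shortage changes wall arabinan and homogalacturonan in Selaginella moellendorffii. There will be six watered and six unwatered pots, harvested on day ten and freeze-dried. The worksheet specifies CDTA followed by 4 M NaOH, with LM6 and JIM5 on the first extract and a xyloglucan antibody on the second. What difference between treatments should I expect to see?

I notice that I'd be following a treatment response through a single soluble pool. If that pool holds only a sliver of the target, the bulk can change unseen, while a slight shift in solubility can pass for a large change in amount.

And this is a spikemoss, whose pectin epitopes come out mainly in NaOH, unlike those of most land plants. Nobody knows why. I should therefore expect weak CDTA spots in the controls, with no reliable way to interpret any drought difference. I could easily write down "no response" without having looked at most of the signal.

I'll move LM6 and JIM5 to the NaOH extracts of all twelve pots, and probe CDTA too if the antibody lasts. JIM5 feels wrong there, since it favours partly esterified chains, but it does still detect spikemoss homogalacturonan after 4 M NaOH. I'll add LM19 for the unesterified form and compare unsaturated spots at equal starting wall mass. I'll report changes in extractable epitopes, making no claim about native esterification from the alkali spots.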